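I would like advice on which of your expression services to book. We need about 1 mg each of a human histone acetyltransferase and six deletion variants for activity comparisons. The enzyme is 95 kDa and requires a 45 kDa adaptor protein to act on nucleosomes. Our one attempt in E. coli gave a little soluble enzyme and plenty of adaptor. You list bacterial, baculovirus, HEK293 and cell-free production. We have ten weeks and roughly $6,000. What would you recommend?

I would book a small bacterial co-expression pilot, with enzyme and adaptor made in the same cells, and keep baculovirus as the fallback. Assuming you expressed them separately before, the enzyme may simply need its partner to fold and stay soluble. You need the complex anyway, and bacteria are the likeliest route to seven preparations within $6,000.

Spend the first two to three weeks on the full-length enzyme and two deletions, including the largest. Tag only the enzyme and leave the adaptor untagged, so that the surplus washes away. Ask for a strain supplying rare tRNAs, overnight induction at 16 to 18 °C with about 0.2 mM IPTG, and a comparison of His and cleavable His-MBP tags. If the subunits run together on gel filtration, acetylate nucleosomes and yield at least 0.25 mg per litre, scale all seven to four to six litres each. That should finish around week seven.

If the pilot fails, or your earlier attempt was already a co-expression under similar conditions, go to co-expression with baculovirus. Insect cells often handle large human proteins better, but allow about six weeks, so switch by week three. Request quotes for both routes now, including cloning and purification, as the remaining budget may cover only your priority variants. HEK293 is preferable if activity depends on mammalian modifications, though usually dearer per milligram. Cell-free production is better suited to screening than to this quantity.

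Before ordering, check the deletion boundaries against a predicted structure of the complex. A variant that loses the adaptor binding site may purify poorly or look inactive on nucleosomes despite an intact catalytic domain. Check subunit ratios on a gel, and assay each variant on a histone peptide as well, to separate catalysis from nucleosome recognition.

Have all seven co-expressed with adaptor in the same host, even if the full-length enzyme works with adaptor added afterwards. A deletion variant may need its partner while folding, so one made alone could bind adaptor yet stay inactive, making a dispensable region look essential. Add a second wild-type preparation and some adaptor alone. These will show your batch variation and whether extra adaptor rescues a weak variant.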